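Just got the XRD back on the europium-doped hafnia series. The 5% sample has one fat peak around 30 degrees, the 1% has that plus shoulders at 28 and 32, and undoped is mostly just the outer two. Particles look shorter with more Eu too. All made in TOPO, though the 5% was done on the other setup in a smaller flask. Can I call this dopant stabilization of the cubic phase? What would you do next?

Not yet. Europium stabilizing a higher-symmetry phase is my best bet, but these patterns don't establish that it's cubic, or that the dopant is responsible. Assuming copper radiation, the peaks at 28 and 32 degrees are monoclinic, while the one at 30 could have three origins:

- Europium and its accompanying oxygen vacancies may be stabilizing tetragonal or cubic hafnia, which are nearly indistinguishable at this peak width. The 1% sample supports a real dopant effect, provided it was made just like the undoped one.
- The crystallites may be small enough that the monoclinic pair merges, which becomes plausible around 2 to 3 nm. Smaller size can also favor the tetragonal phase in its own right.
- The other setup may have a different ramp or true temperature. Even undoped hafnia forms tetragonal dots when the chloride and isopropoxide are added to TOPO already at 340 °C, whereas a gradual ramp gives monoclinic rods, probably by nucleating on the way up. A small flask that heats very quickly might mimic hot addition, though that is uncertain, so compare the ramps and when the precursors went in.

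I'd first remake the 5% on the original setup, with the same scale, reagent lots, addition temperature and measured internal ramp. If the single peak returns, the setup is cleared. An undoped run in the small flask is the complementary control, and a 3% sample would help establish the trend.

Meanwhile, collect slow scans from 20 to 80 degrees on well-washed powders and a zero-background holder. Fit the whole pattern with monoclinic, tetragonal, cubic and mixed models, keeping the sizes consistent with TEM. The quickest check is to broaden your undoped pattern to the size of the 5% particles and overlay them. If it fails to reproduce the 35, 50 and 60 degree features, size broadening alone isn't the explanation.

Measure the actual europium content by ICP, and compare emission spectra and lifetimes to help distinguish lattice from surface europium. If the fits remain ambiguous, X-ray pair distribution function analysis is the best fallback. Annealing sharpens peaks but can change the phase.

For now, I'd write that "europium addition is accompanied by shorter particles and diffraction consistent with an increasing tetragonal or cubic fraction."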